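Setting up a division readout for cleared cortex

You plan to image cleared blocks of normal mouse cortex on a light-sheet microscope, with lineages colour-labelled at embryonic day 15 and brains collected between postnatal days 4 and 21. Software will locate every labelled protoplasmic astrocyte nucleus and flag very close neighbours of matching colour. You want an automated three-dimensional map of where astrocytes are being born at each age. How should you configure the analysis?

Likely fault: A map built from flagged neighbours will show too much late proliferation and miss its upper-layer bias. Around a fifth of labelled protoplasmic astrocytes belong to tight sister pairs across this period, despite declining division, and the pairs occur at all depths. Imaging whole volumes does not date them.

Remedy: Add a proliferation channel. Inject EdU 24 or 48 hours before fixation, keeping the interval consistent, or stain for Ki67. Confirm that the stain reaches the centre of the block. Have the software return positive labelled astrocytes divided by all labelled astrocytes for each age and depth.

Keep the neighbour search as a second output. Accept sisters that share a colour present in under 2% of labelled astrocytes and lie within 600 µm. Classify those closer than about 6 µm as doublets, state that cutoff, and include day 21.

Caution: Two segmented nuclei need not be two cells. Stalled sisters seem the likelier explanation, but binucleate cells remain possible. Build the birth map from the marker channel and label the doublet output as spatial arrangement.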